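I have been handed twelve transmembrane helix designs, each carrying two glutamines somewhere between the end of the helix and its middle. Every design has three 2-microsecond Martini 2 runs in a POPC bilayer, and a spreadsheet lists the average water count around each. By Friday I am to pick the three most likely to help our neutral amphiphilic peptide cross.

Sorting the spreadsheet is tempting, but these designs differ in depth. Water entry peaks with polar residues partway in, while the crossing barrier generally keeps falling toward the midplane. Central residues deplete lipid tails without admitting water, so that sort could bury my best candidates.

I need a tail count, plus matching polyleucine runs as a reference. After dropping any helix that leaves the transmembrane state, I will average the tail beads within 2.0 nm of the helix laterally and 0.5 nm of the midplane vertically. For water, the limits are 2.5 nm and 2.0 nm.

Reference tails minus design tails sets my ranking, largest first. Extra water only separates similar candidates. The gaps may be a few percent, so I will compare them with replica errors and favor deeper glutamines where they are unresolved.

This ranking is an inference, and results from other labs are mixed. Friday's list will be provisional until I have checked it with free-energy calculations on my three picks and the wettest design.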